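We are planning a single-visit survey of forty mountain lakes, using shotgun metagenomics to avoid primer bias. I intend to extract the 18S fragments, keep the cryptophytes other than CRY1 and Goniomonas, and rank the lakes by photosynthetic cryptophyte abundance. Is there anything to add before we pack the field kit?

Pack fixatives, because the ranking should come from cells. Shotgun fragments are still named by ancestry, and plentiful cryptophytes without chloroplasts seem to fall under photosynthetic genera that your exclusions retain.

At each lake, fix water with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it. Hybridize with the CryptoB probe using CARD-FISH, then rank lakes by probe-positive cells showing chloroplast autofluorescence per milliliter. Include a known phototroph as a processing control. Evidence across lakes is lacking, so record unpigmented positives as well.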